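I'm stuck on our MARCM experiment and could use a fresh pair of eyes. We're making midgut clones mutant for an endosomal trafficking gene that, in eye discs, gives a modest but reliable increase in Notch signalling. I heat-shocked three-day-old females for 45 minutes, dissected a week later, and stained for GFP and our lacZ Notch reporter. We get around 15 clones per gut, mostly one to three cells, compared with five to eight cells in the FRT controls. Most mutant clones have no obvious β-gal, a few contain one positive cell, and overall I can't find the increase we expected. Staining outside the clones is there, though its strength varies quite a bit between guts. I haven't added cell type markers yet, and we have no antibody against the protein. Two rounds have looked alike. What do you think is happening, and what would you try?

My best bet is that Notch is increased, and you're looking after it has done its job. In the midgut, extra Notch drives stem cells to differentiate into enterocytes. The reporter is mainly on in enteroblasts and fades as they mature, so by day seven you would have just what you describe: tiny, mostly negative clones with an occasional positive cell.

I'd repeat with dissections at about days 3, 7 and 14, alongside FRT controls. Stain one set for GFP, β-gal and DAPI, and another for GFP, Delta, Prospero and Pdm1. Delta and Prospero can share a channel because only Prospero is nuclear. That should separate three possibilities:

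- With premature differentiation, clones lose their Delta-positive stem cell and consist of large, polyploid, Pdm1-positive cells. Look for a higher fraction of β-gal-positive cells early on, although leftover wild-type protein may delay this.
- With poor growth or survival, which is common in trafficking mutants, clones either keep a stem cell that rarely divides or disappear over time. Follow up with phospho-histone H3, cleaved Dcp-1 and, if needed, p35 rescue.
- If the gene doesn't affect Notch here, the cell types should occur in roughly normal proportions despite the small clone size.

Delta can accumulate in endosomes in trafficking mutants, so require a small nucleus and no Pdm1 before calling a stem cell. If your existing slides have DAPI, check them now, as clones containing only large nuclei would support differentiation.

The strongest test is expressing Notch RNAi in the mutant clones, with RNAi-only clones for comparison. If both form clusters of small proliferating cells, the small clone phenotype depends on Notch. If the mutants stay tiny, suspect growth or survival.

To handle staining variation, normalise β-gal in clone enteroblasts to nearby wild-type enteroblasts, using 10 to 15 guts per condition as your replicates. If you catch too few, knock the gene down with esg-Gal4 and Gal80ts for two to four days to get many more progenitors to score.

If the clones keep their stem cells and your reporter is Su(H)GBE-lacZ, a modest rise in those cells could go unseen, because it misses their low baseline activity. E(spl)mβ-lacZ detects that baseline, so try it for comparing stem cells inside and outside clones, checking that Notch RNAi removes the weak signal.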